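A strong change in one component looks weak once it is averaged with components that don't share it. Consider the illusion of owning both a real and a rubber hand brushed together. Using a wrong-sided rubber hand lowers ownership, while the sense of touch on both stays high. A score blending the two can miss the drop.

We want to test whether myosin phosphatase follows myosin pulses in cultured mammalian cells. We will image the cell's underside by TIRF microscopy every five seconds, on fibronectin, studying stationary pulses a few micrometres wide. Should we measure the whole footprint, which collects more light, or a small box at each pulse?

The footprint is also a blended score:

- The pulse site matches ownership, where change is expected.
- The remaining footprint matches touch, which dilutes it.
- A falsely flat trace matches the missed drop.

Unlike questionnaire items, image regions don't come already separated, and one can lose protein to another. In fly follicle cells, phosphatase redistributes toward myosin so that cell-wide gains and losses nearly balance. Cultured cells may or may not do likewise.

Choose the box, and keep the footprint for comparison. Define it from myosin alone, starting inside the patch's half-maximum contour, and hold it still. Correct bleaching and normalize both traces. Oscillation in both suggests net recruitment. Oscillation only in the box could be either diluted recruitment or redistribution, so check whether the surroundings dim as the box brightens, which would suggest redistribution.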